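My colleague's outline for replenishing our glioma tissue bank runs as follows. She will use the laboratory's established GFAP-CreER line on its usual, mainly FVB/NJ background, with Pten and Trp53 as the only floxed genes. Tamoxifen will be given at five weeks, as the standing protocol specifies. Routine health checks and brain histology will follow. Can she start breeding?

The deciding detail is that she is deleting only Pten and Trp53, in an unchanged model. Searching reporter tissue for labeled CD31-positive vessels is called for before a new gene combination: one GFAP-CreER line reaches rare skin endothelium and produces angiosarcoma once Ptpn12 loss is added to these two. Even in that line, her pair gives gliomas without vascular skin tumors, so further mapping would not change this job. Other subcutaneous tumors do occur, and her routine checks should pick them up. She should start breeding as outlined.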